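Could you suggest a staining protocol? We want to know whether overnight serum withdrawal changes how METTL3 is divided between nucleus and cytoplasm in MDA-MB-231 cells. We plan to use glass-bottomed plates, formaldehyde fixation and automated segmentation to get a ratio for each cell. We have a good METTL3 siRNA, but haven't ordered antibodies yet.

Your ratio will compare binding in two places where the protein may keep different company. Whatever sits on a target can shut a probe out, making the more heavily covered pool seem smaller. In Pseudomonas biofilms, RNA on extracellular DNA fibres is nearly invisible to hybridisation probes until some of the shielding DNA is digested.

For METTL3, a partner or a different conformation could obstruct an antibody as that DNA obstructs the probes. If this happened in the cytoplasm, your ratios would be inflated and you could overlook a real shift. Your siRNA wouldn't warn you, because it can only remove signal that was visible to begin with.

Although the mechanism is unproven, Abcam ab195352 has just this blind spot. It passes knockdown tests and sees both pools on westerns, but stains little beyond the nucleus. Order Proteintech 15073-1-AP, and pick the dilution that best separates control from depleted cells in both compartments. For a cytoplasmic positive control, try 5 mM aspirin plus 3 mM nicotinamide for 24 hours. Before starting the serum experiment, confirm that staining shifts in the same direction as blotted fractions and, if you can express it, tagged METTL3.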